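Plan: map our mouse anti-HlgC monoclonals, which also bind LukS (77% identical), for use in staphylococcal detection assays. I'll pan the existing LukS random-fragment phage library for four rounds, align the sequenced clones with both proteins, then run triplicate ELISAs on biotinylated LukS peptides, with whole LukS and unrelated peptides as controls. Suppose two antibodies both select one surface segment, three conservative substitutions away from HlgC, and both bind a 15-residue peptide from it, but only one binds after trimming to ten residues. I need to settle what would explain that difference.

I first wonder whether LukS could point me to a site these antibodies don't use on HlgC. That would require each binding site to recognise unrelated surfaces on two closely related proteins, which is far less likely than recognition of the same conserved segment. Three conservative substitutions might shift affinity, but both antibodies bind the same LukS 15-mer, so the stand-in hardly undermines the comparison.

Could the ten-residue peptide simply fail to attach, or be buried against the plate? One antibody binds it, so it is present and accessible. Crowding near the biotin could still hinder the other, but a spacer makes that unlikely.

My reading is that the antibodies recognise overlapping epitopes with different requirements. The ten residues suffice for one, while the other needs something from the five removed, most likely direct contacts, or possibly support for the peptide's bound shape. Truncation alone cannot separate those two. I would trim from each end one residue at a time and substitute alanines in those five positions, testing by solution competition. Loss at particular exposed side chains would favour contacts, whereas rescue of the short peptide by a suitable cyclisation would favour shape. Including the matching HlgC 15-mer would cheaply confirm the assignment.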